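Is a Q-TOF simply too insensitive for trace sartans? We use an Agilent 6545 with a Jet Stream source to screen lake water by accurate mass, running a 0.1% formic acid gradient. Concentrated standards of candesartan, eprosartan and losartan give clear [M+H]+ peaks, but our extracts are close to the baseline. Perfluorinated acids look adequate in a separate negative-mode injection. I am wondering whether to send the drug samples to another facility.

You may have considerable sensitivity left to gain in the source. With Jet Stream ionization, exchanging 0.1% formic acid for 1 mM ammonium fluoride can make most sartan [M+H]+ peaks around ten times larger. People overlook this because they associate fluoride with negative ions. In fact, your perfluorinated acids are likely to differ by only 20–40%, so trying it on those alone would mislead you.

Since the additive acts during ion formation, there is good reason to try it with your analyzer too. The estimate comes from limited triple quadrupole experience, however, and needs measuring on your Q-TOF.

Select a standard level that is visible now but sits well over tenfold below saturation. Acquire several injections in formic acid, rinse the system thoroughly, and repeat in fluoride. Search the whole chromatogram, as retention may move. For each drug, divide the average extracted-ion area in fluoride by the average in acid. Then use a dilution series and spiked lake extracts to see whether the signal has improved relative to the background. Outsource only if those limits remain too high.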